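At pH 7.4, the enzyme caspase-8 cuts the protein gasdermin E only weakly. At pH 6.5, which stressed cells can reach, it does markedly better, for unknown reasons. Ranking enzymes in standard buffer can therefore undersell it.

Lung cells taken from tissue need supporting fibroblasts in culture. Give those same helpers to lung cells made from stem cells, and they lose identity markers, looking like poorer copies than they are. In both cases, equal treatment handicaps the candidate it suits less.

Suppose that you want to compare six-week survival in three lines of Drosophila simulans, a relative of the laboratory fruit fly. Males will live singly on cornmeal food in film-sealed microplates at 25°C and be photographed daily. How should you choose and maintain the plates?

Lines of different origin will share one housing routine. Whichever tolerates it least will look inherently weaker.

| Case | Shared setting | Possible misreading |
|---|---|---|
| Enzymes | Buffer pH | Poor cutter |
| Lung cells | Fibroblasts | Poor copy |
| Flies | Days in a sealed, moist well | Fast ager |

The particular hazard has to be learned from D. melanogaster. There, condensed droplets, rather than drying food, appear to kill susceptible strains. Changing plates every 2–3 days improves survival in strains that fail with weekly changes, while larger wells don't help and may harm older flies. For D. simulans, this is a suspicion to test.

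Start with 96-well plates and about 170 µL of food per well, cooled and surface-dried before sealing. Pilot every line for all six weeks with weekly and 2–3 day changes, alongside conventional vials. Record droplets and wet corpses, and distrust gaps that shrink with frequent changes. Unlike the lung cells, the lines shouldn't need separate treatments, so give them all the interval that the most sensitive one requires.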